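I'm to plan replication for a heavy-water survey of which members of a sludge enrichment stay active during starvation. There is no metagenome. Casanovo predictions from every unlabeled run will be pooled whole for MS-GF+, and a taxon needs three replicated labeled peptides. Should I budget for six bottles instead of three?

Pooling keeps adding candidates, while each spectrum still has one winner. Where access is limited, more input can mean less of the desired output. On test strips that use one antibody for both detection and capture, extra detector can fade the line, probably by filling the sites that capture needs.

My equivalent is the wrong same-mass prediction that outscores a real peptide. Active taxa could fall below three peptides and seem dormant, and extra runs would bring extra impostors.

So the database comes before the bottle count. I'll keep only predictions above 0.99 before searching, because displaced identifications can't be filtered back into existence. I'll pilot three bottles, rerun the search at several cutoffs, and size the experiment from whichever yields the most replicated labeled peptides from plausible organisms.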